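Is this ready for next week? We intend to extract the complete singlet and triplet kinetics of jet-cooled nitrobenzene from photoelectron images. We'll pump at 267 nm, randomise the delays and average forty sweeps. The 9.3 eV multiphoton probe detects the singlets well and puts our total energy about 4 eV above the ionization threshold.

Not quite: your evidence of coverage comes from only one family of targets, and another family can lack what detection requires. Influenza primers checked mostly against bird strains can miss abundant pig strains, probably because they bind them badly.

Likewise, seeing singlets doesn't guarantee seeing triplets. Your 4 eV margin refers to the lowest cation state, whereas a triplet with a deep hole ionizes mainly to a much higher one. That is probably how this probe can miss several picoseconds, leaving you reporting a falsely rapid cascade.

To tell a slow, hidden intermediate from a fast one, identify every state's correlated cation, especially for triplets without a low-lying singlet partner. Recalculate the margin for each at its own geometry. Where it's slim or negative, plan an extreme-ultraviolet probe. Before next week, measure transient absorption in an alkane with your 267 nm pump, looking for a matched picosecond decay and rise.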